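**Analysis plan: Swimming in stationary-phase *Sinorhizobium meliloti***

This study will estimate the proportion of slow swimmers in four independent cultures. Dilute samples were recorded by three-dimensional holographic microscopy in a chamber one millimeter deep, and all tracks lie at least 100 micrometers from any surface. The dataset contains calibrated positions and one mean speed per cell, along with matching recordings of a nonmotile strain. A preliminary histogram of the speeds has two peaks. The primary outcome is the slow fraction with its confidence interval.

**Rationale.** Per-cell averages can exaggerate a slow fraction when bacteria occupy cell-sized traps, where able swimmers may enter prolonged low-motion states. That setting requires classification from sliding windows. Our cells were tracked far from surfaces, so confinement cannot produce such states, and we will use the conventional mixture analysis.

**Procedure.** Each cell will contribute its mean speed once, regardless of track length. We will process the nonmotile strain identically to establish the apparent speed caused by diffusion and drift. For each culture, we will fit two Gaussians, inspect the fit against the histogram, and take the weight of the lower component as the slow fraction. Any culture lacking two modes will be described by its full speed distribution.

**Reporting.** We will present each culture's fraction, the component means, and the average fraction across cultures. A 95% interval will come from resampling cultures, then cells, and refitting. We will also state typical track duration and how many cells fall within the nonmotile range. Conclusions will concern free swimming at the time of sampling.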